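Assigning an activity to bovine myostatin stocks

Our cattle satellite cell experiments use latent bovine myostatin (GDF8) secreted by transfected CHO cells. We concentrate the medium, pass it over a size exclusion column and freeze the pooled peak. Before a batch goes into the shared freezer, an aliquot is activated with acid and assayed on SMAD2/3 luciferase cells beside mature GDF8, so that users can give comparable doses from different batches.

Label each batch with only the activity that GASP1 blocks. Host proteins, possibly latent TGFβ, can also be silent before acid and dose-dependent afterward, inflating a direct reading. Evidence on this background is limited, so measure it every time.

1. Purify empty-vector medium identically, matching volume, fractions and concentration factor, to reveal the host contribution.
2. Hold stock, mock and buffer at pH 2.5 for one hour, then neutralize. Keep untreated aliquots. The buffer exposes pH artifacts.
3. Assay non-saturating dilutions with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11. Confirm that it silences a comparable dose of standard.
4. Convert responses to concentrations first, because the curve is nonlinear. Record (equivalents without GASP1 − equivalents with GASP1) × dilution factor as mature GDF8 equivalents.
5. Check dilution agreement and recovery of standard spiked into activated mock, because subtraction assumes additivity.
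6. Check that resistant activity resembles the activated mock. If it dominates, purify further.
7. Confirm GASP1-sensitive activation without acid, using reporter cells transfected a day earlier with the activating protease TLL2. Include mock and cells lacking TLL2.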